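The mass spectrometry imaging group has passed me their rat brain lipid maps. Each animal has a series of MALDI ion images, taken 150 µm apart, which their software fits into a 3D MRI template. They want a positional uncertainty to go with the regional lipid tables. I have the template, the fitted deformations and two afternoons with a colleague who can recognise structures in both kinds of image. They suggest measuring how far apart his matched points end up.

I should spend part of his time on an artificial series cut from the template, and give the software that series too. Only there will I know the right answer. The suggested distance, target registration error (TRE), mixes his mistakes with the software's whichever instrument made the images, and his could be several times larger. Using the second afternoon for repeats would miss anything he misidentifies consistently.

He first defines about 20 dispersed template landmarks. I then cut the template at our typical tilt, every 150 µm, dropping incomplete end slices. Each slice gets a random rotation and shift, initially within 2.5° and 10 pixels, though our coarse pixels may need a different limit. I add nonrigid deformations from the real fits, make the contrast more like an ion image, and store all transforms.

The software runs exactly as usual, finding the tilt and planes itself. He marks the unregistered artificial series and several real ones, picking his own slices and seeing no transforms or results.

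I'll write G for the true slice-to-template mapping, T for the fitted one, a for a landmark, s for its true location on the nearest slice, and h for his click. Unless G(s) falls within 75 µm of a, my simulation is faulty. His error is |G(h) − a|, the software's is |T(s) − G(s)|, and combined TRE is |T(h) − a|, all in 3D and scaled by voxel size.

The group gets those three distributions next to each animal's real TRE, labelled as combined. Real values near his error probably mean we have reached his limit. Much higher ones send me to the overlays to look for bad fits or unclear anatomy. Subtracting would only give a noisy difference between unlike conditions.

I'll also warn them that the software's simulated figure is optimistic, given identical anatomy, untorn slices and deformations it can reproduce.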